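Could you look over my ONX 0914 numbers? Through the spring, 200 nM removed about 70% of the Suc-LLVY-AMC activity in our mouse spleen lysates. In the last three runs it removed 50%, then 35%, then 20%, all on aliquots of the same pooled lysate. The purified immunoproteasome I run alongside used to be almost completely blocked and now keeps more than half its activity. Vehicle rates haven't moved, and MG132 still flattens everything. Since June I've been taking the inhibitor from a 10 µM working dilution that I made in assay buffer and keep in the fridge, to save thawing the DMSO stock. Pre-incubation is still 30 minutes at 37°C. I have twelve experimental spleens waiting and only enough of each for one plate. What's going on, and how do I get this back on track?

Your 10 µM working dilution has almost certainly lost potency. ONX 0914 is an epoxyketone that shouldn't be stored in aqueous buffer, where it can degrade and stick to the tube. The purified control is losing inhibition too, while vehicle rates and MG132 are unchanged, which points to the inhibitor rather than your lysate or substrate.

Keep the spleens frozen and run one check plate with the pooled lysate and purified immunoproteasome:

- Compare the fridge dilution with a fresh dilution of the DMSO stock, both at 200 nM, with your usual 30 minutes at 37°C.
- Include matched DMSO, MG132 and no-enzyme wells.
- Add a fresh series from about 10 nM to 1 µM, so that you can see any remaining loss of potency.

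If fresh 200 nM removes about 70% of the lysate activity and nearly all of the purified activity, you have your answer and can discard the fridge tube. If it is also weak, the DMSO stock has probably suffered from moisture or repeated thawing, so dissolve a new vial in anhydrous DMSO. Should that fail too, check the dilution arithmetic, buffer pH and actual pre-incubation temperature. Don't compensate by raising the dose, since higher concentrations of active drug also inhibit constitutive β5.

To avoid repeated thawing, make single-use aliquots in DMSO, for example at 100 µM, and keep them at −80°C. Dilute into buffer just before use and discard the leftovers, keeping final DMSO equal across wells and below 1%.

Once the check passes, run the spleens using that same batch of aliquots. Give each spleen its own vehicle, ONX 0914 and MG132 wells, and put the pooled lysate and purified enzyme on every plate. Read those two controls before adding inhibitor to the precious samples that day, so that a bad dilution costs you nothing. Any experimental results obtained with the fridge dilution since June should be flagged, because they may underestimate immunoproteasome activity.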